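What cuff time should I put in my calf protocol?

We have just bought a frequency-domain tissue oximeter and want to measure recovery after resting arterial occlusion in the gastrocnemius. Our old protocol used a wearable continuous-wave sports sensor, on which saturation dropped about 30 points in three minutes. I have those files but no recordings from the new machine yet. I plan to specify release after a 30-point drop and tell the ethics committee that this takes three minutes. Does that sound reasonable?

Carrying over the old timing is the usual approach, but it assumes that a saturation slope belongs to the muscle alone. It also depends on the instrument's sampled volume and algorithm. Rates can differ twofold or more despite similar baselines, and calculating from oxygen consumption will not tell you what a device will display.

Nor does measuring scattering guarantee a steeper trace. On resting forearm, time-domain readings can fall around 4 points per minute where a clinical continuous-wave monitor falls around 11. That evidence covers few devices and supplies no value for your frequency-domain calf setup.

Look for reference data matching your instrument, spacing and muscle, and request approval for a fixed three-minute pilot. Record fat thickness, confirm loss of distal flow by Doppler, and fit the first minute. Then estimate the required time as 30 divided by that rate, checking that the decline stays roughly linear. If the rate were 5 points per minute, you would need six minutes. If the target proves impractical, specify a fixed duration.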